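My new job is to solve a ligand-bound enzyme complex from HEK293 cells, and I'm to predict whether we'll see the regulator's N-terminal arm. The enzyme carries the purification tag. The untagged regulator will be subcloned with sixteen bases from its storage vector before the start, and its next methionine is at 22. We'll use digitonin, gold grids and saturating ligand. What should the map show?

I'd be interpreting an absence, with nothing in the workflow proving that the thing was ever there. Averaged images lose a moving segment and a nonexistent one alike. And sequence carried over in front of a gene can sometimes leave most of the protein without its first residues, probably because synthesis starts at the next opportunity.

For me, that opportunity is methionine 22. I can't predict that these sixteen bases will do it, as the evidence is sparse. If they do, I could obtain an excellent map with no arm, and perhaps no ligand, then write "flexible" about residues that weren't in the sample.

So I won't predict the density until I know that the protein is whole. I'll reclone without the storage-vector bases, keeping residue two, and make a deliberate truncation starting at 22. The purified regulator should give one band about 2.3 kDa above that control. If there's a doublet, I won't assume that the stronger band is right, and will request N-terminal sequencing. I'll compare both complexes' ligand responses with the enzyme alone before freezing any grids.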